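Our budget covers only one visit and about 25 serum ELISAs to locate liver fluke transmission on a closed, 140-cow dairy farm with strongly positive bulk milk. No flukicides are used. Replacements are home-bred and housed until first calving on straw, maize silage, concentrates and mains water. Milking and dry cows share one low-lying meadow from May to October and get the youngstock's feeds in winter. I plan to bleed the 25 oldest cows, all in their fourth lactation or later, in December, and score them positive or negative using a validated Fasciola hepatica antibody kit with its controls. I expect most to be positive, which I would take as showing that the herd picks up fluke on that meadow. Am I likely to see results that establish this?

With strongly positive bulk milk, no flukicides and at least three grazing seasons behind each cow, most of your 25 are likely to test positive. What needs more thought is whether those positives could have come from anywhere but the meadow.

Both flukes and antibodies can persist, so a positive result in an old cow doesn't date her infection. That would be a serious problem if she had been bought in or had grazed elsewhere as a heifer. Your herd is closed, however, and replacements stay indoors until calving. Dry cows use the same meadow as the milkers, so even an infection acquired years ago points to the same ground.

Could they have been infected indoors? Fluke cysts can arrive on fresh grass or poorly conserved forage from wet land, or in surface water. Straw, maize silage, concentrates and mains water offer no credible route to widespread infection, and the adults get those same feeds in winter. Bleeding housed heifers would therefore spend scarce tests on an alternative that your husbandry already makes remote.

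Nor are the antibodies likely to mislead you. Colostral antibody disappeared years ago, and occasional false positives from a validated kit couldn't account for most of 25 cows. December also allows time for seroconversion after the last grazing in October.

Choosing the oldest cows means you won't have an estimate of whole-herd prevalence or proof of transmission in this particular summer, but your conclusion needs neither. It concerns where the herd acquires fluke, and these cows have had only one plausible place to do so.

So yes, you are likely to get the result you expect, and together with the herd's history it would be strong evidence that the meadow is the source. Go ahead and bleed those 25 cows in December.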